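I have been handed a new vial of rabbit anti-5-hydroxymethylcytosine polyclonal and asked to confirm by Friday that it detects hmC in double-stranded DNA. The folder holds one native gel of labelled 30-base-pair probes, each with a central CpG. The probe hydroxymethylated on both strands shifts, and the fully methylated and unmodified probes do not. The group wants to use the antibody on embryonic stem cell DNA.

What does that gel establish? It covers hmC/hmC, but cellular hmC also sits across from methylcytosine (mC) and ordinary C. I cannot just assume those sites give half the signal. A polyclonal can bind hmC/mC clearly and leave hmC/C almost untouched, even at high concentration. The empty mC/mC lane is no reassurance, since mC could help without being a target itself. That pattern is known from only one reagent on short probes, so I need to see what this vial does.

The essential additions are therefore hmC/mC and hmC/C, with the same sequence and one hmC apiece. I will run them beside the three existing duplexes and a single-stranded hmC positive control. Excess unlabelled complement should keep free labelled strand from fooling me.

I will begin with 0.75 nM probe, a few micromolar nonspecific duplex, and 1:200 and 1:100 antibody, incubated overnight at 4°C before a cold native gel. Then I will titrate and plot shifted/(shifted + free).

If hmC/C lags while mC/mC stays unbound, I will report partner dependence and recommend denaturing the stem cell DNA, although that sacrifices pairing information.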